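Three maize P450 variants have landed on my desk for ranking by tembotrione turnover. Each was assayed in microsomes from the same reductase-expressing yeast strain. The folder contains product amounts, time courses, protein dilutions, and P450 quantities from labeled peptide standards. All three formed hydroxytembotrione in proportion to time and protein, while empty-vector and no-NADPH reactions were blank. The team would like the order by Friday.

Could the format be hiding an active variant? That would worry me if I had a blank without a working control on the same herbicide, as can happen with nicosulfuron in cells or clodinafop in microsomes. But every variant here makes NADPH-dependent product, so these microsomes plainly reveal tembotrione oxidation. Feeding cultures would add nothing to the ranking. I'll divide product by incubation time and P450 amount, then order the variants, noting that peptide measurements also count inactive protein.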